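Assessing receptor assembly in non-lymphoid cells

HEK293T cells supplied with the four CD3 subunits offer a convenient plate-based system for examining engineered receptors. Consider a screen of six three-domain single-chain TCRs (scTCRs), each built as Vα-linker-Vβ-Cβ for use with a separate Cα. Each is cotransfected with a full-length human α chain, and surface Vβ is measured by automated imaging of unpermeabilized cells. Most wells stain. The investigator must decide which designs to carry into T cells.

These wells cannot justify discarding any design. An α chain with no other partner will usually escort an scTCR to the surface. In T cells, β chains and the supplied Cα oppose that pairing, and β alone can lower it severalfold.

Rebuild the plate with scTCR alone, with Cα, with α, with α and β, and with α and Cα both with and without β. Include parental and several unrelated human α chains, and choose a nonparental, full-length β of another Vβ family. Subtract the scTCR-only background from Vβ staining, then divide the α-plus-β value by the Cα value. This ratio has no validated cutoff, so compare designs against replicate scatter.

Duplicate the plate using CDR3α point mutants that express with Cα but cannot bind multimer. Binding restored by parental α identifies Vα replacement, which could create new specificities.

Advance designs with low ratios, little restoration and strong unmutated multimer binding when α and Cα are both present. Experience is limited to very few receptors with mouse constant domains, so confirm the ranking in primary T cells.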